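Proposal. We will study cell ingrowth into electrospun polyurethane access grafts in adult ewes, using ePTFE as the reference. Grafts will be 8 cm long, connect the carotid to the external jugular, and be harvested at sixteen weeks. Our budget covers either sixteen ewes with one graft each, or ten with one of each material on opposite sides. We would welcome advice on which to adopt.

Review. The second design yields more specimens, but it gets them by using up an anatomical spare. Paired vessels tolerate injury largely because one can take over from the other. Exposing both to the same slow injury can turn a local lesion into failure of the organ that they serve.

The jugulars serve the head, and the reference graft cannot be counted as the safe side, since ePTFE also provokes stenosis near the venous anastomosis. In goats, both outflows can narrow within about four weeks, leading to brain edema and euthanasia. In your study, that would cost both sixteen-week specimens from an affected ewe and leave a sample biased toward favorable healing. The problem isn't found consistently between laboratories, and ovine collaterals may cope better, so regard it as a possibility to be checked.

I recommend sixteen ewes with the opposite jugular untouched. Randomize eight to each material, four left and four right. The intact vein should protect the brain, although that benefit is not proven and the grafted vein can still narrow. Add weekly ultrasound of both jugulars, which should show whether the spare stays open. State that bilateral narrowing triggers prompt veterinary review without waiting for graft occlusion, and that the brain will be examined after any early death.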